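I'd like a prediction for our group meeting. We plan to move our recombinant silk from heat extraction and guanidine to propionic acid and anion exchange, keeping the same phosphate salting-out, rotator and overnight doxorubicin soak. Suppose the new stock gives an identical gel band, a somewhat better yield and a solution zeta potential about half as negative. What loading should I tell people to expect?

All the properties you list belong to the protein before it assembles, whereas the drug meets it afterwards. When chains pack, only some of their groups stay accessible, and earlier treatment can influence which ones.

Reading your weaker solution charge as weaker attraction for a cationic drug, you would forecast a drop, and might abandon the better route. Tell them instead to expect a rise, provisionally to about 1.7 times the old loading. Acid-purified silk that bypasses guanidine can form larger, porous spheres that are about twice as negative. Pre-existing beta-sheet probably hinders packing, though nonprotein residues could be responsible. The evidence is narrow, so confirm it for your silk.

Make both kinds of sphere side by side and measure their zeta potential in 10 mM NaCl. Give 1 mg of each an overnight soak in 1 ml of 25 µg/ml doxorubicin, with net-neutral rhodamine B in parallel tubes. If charge is contributing, the acid-route spheres should gain doxorubicin without a matching gain in rhodamine.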